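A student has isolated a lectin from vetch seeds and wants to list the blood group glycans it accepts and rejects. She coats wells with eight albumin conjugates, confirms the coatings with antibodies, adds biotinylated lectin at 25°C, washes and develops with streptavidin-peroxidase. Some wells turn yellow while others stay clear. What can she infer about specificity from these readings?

Color requires that the glycan is present, is recognized, is suitably presented, and holds the lectin through washing. A clear well means any condition may have failed, and antibodies establish only the first. Isolating recognition therefore requires varying the remaining two.

To vary presentation, test every glycan on polyacrylamide as well as albumin. To help weak interactions persist, repeat at 4°C. Since both carriers are artificial, also test phenotyped saliva. Report no detectable binding only if all four combinations fail with working controls and saliva does not contradict them. How often one carrier misleads is unknown.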